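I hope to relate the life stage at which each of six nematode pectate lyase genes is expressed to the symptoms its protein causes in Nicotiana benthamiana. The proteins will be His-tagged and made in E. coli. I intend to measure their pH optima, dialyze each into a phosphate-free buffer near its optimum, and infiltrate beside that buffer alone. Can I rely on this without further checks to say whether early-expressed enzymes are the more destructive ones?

Yes, you can rely on it to show that a protein damages leaves in the stated buffer. It is the right default, and for some nematode enzymes made as yours will be, it reveals damage that PBS largely conceals, including maceration within hours. Infiltrate 0.3 to 0.5 mg/mL and compare each patch with its control.

"More destructive" asks for a ranking, and individual buffers have not been shown to improve rankings. Your controls detect direct injury, but would miss a buffer making the wall easier to digest. That matters if early and late enzymes end up in different buffers.

Before correlating severity with timing, try one shared phosphate-free buffer on the proteins with the lowest and highest optima. Give equal, nonsaturating doses in the shared and optimal buffers, matching salt and calcium and including each buffer alone. Look at five hours, two days and seven days.

If each protein does clear, comparable damage in both, compare all six in the shared buffer. Otherwise, keep your design and relate timing to whether damage occurs, naming each buffer.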